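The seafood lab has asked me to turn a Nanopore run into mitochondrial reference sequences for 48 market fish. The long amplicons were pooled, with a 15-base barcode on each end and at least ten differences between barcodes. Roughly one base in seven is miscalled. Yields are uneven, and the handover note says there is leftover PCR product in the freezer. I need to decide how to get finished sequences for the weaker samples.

That leftover product is my best way to add depth. Raising the barcode allowance to four edits would be quicker, but indels and accidental flanking matches defeat the nominal spacing. Some of my extra cod reads could be haddock, and a mixed consensus can be an order of magnitude less accurate.

I'll insist on both barcodes at two edits, handle primer tolerance separately, and count what survives length and quality filtering. Fish below 30 reads get one attempt at three edits. If that fails, I'll rerun them with a target of at least 100. Ten reads might name a fillet, but I wouldn't trust them for a reference.

Before assembling and polishing, I'll search every bin for other species from the run. I can't assume these limits transfer exactly to our pipeline, given how little they have been tested, so I'll watch where stray species and unused barcode pairs climb as I relax matching. Finally, I'll repeatedly downsample the best-covered fish and check against Sanger sequences. If accuracy is still rising at 100 reads, my target goes up.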